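A metabolic engineer would naturally assume that if anchoring either of two enzymes on yeast fat droplets improves yield, anchoring both must be better. I read today that the pair can do worse than the better one alone, probably because there is only so much droplet surface.

What I take from this is that something added to help a system can crowd out the very thing whose performance I care about.

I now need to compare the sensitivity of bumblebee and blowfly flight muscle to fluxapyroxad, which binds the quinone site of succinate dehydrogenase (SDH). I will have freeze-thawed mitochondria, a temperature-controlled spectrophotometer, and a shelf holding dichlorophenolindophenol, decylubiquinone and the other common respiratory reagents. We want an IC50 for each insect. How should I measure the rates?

My reflex would be the dye assay, with decylubiquinone to carry the electrons. But the quinone pocket is my droplet surface, and the carrier would crowd the fungicide out of it. I would expect high IC50s and, if the two enzymes handle quinone differently, perhaps a false species difference. I don't know how large that would be in these insects. Adding 80 µM decylubiquinone to partly inhibited and vehicle reactions should lower percent inhibition if it matters.

For the titrations themselves, I will add no quinone, because the membranes already hold enough to run succinate:cytochrome c reductase. I will bring both preparations to similar uninhibited SDH activity, preincubate with 10 mM succinate and then fungicide, with cyanide and rotenone present, and follow 45 µM cytochrome c at 550 nm.

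That brings complex III into the measurement. After confirming that both preparations oxidize glycerol-3-phosphate, I will repeat with it at 20 mM to bypass SDH. Only a much higher IC50 there will let me name SDH as the target.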